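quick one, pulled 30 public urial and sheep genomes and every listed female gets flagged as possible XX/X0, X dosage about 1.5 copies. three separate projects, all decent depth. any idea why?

My bet is the reference or normalisation, since three projects sharing real mosaicism is implausible. On Oar_v4.0, X can read low in both sexes regardless of depth, possibly from incomplete assembly, so normal ewes get flagged.

Plot all 30 X/autosome ratios. If listed females cluster at roughly twice the male value, call them XX and set cutoffs in the gap. For whole-chromosome ratios on Oar_v4.0 at MAPQ 20, start with a 95% confidence interval wholly above 0.65 (1.3 copies) for XX or below 0.50 for XY. Recalibrate for other references or filters.

To trace the shortfall, plot depth along X, excluding the roughly 7 Mb pseudoautosomal region.

1. If males are low too, use median depth in repeat-masked, uniquely mappable windows, excluding gaps and unplaced scaffolds.
2. If X drops in blocks full of MAPQ 0 reads, remove duplicate scaffolds, mask Y for females and remap.
3. If males show one copy and female windows sit at autosomal depth, check the script's conversion to copies.

If still unclear, remap one animal of each sex to another chromosome-level sheep assembly.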